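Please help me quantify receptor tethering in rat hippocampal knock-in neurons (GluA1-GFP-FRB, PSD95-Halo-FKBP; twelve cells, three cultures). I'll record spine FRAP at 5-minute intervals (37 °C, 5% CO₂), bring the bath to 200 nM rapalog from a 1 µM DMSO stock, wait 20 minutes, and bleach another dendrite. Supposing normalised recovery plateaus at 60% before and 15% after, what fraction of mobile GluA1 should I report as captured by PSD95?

Taken at face value, the captured share of mobile GluA1 is (60 − 15)/60, or 75%. This assumes that tethering is the only change between recordings.

Earlier bleaching and elapsed time are unlikely to cause a fourfold fall, since a different dendrite is used and temperature and CO₂ are maintained. The vehicle is much more serious. Reaching 200 nM from a 1 µM stock is only a fivefold dilution, leaving the bath at 20% DMSO, roughly 2.8 M and about 200 times the usual 0.1%. Twenty minutes of this would cause severe osmotic and membrane injury, disrupting spines and trafficking and probably killing neurons. Recovery could collapse without any tethering, while the baseline, recorded before addition, would look entirely normal.

No captured fraction should be reported from this protocol. Repeat it with a stock of at least 200 µM, giving no more than 0.1% DMSO, and include vehicle-only cells on the same schedule, ideally also testing rapalog in cells lacking the FKBP anchor. If those remain near 60% while rapalog gives 15%, report about 75% of the previously mobile pool as immobilised, equivalent to 45% of total spine GluA1 signal.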